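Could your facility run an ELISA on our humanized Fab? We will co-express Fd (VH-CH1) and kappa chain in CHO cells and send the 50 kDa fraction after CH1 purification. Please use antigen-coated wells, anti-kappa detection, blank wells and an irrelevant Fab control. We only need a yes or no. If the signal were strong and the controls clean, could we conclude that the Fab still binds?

Your sample is defined by a resin and a size, which can leave related molecules pooled under one name. Indeed, some humanized heavy chains escape the chaperone BiP and are secreted as homodimers despite light-chain co-expression. Fd dimers bind CH1 resin and weigh about 50 kDa, so your tube may contain some.

To mislead you, though, they would have to supply the signal or distort a quantity that you rely on, as they do in a purity estimate. An Fd dimer has no kappa chain for our detection antibody to recognize, and your question needs no accurate concentration. Dimer could dilute the Fab, but could not create this positive result.

So yes, you could conclude that the Fab binds. Send the fraction as planned, and we will run the standard ELISA.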